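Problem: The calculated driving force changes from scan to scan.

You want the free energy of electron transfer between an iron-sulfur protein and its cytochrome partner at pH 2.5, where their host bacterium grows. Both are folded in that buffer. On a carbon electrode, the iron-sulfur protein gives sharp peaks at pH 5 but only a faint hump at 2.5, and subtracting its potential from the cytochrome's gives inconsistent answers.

Most people would average more scans, but the hump may be the remains of an inactivated film. Even native acidity can permanently disable an adsorbed protein, apparently by reshaping it. Take no potential from that hump. Instead, lower the pH in small increments with a new film each time, returning each to pH 5. Compare its final-to-initial peak area ratio, after baseline subtraction, with that from matching swaps at pH 5 throughout. Calculate the driving force only where both proteins give clear, recoverable waves, and state that pH.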